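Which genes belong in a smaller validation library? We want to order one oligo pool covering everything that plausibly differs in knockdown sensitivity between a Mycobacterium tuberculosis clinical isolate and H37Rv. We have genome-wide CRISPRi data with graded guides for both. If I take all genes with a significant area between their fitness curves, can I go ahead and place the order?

Widen the list first. Genes that are already very sensitive in H37Rv and worse off in the isolate sometimes show no dose response, so area can leave them out, and your new pool would never test them.

Retain the flat, strongly depleted genes and fit without forcing curves through the origin. For every gene, subtract H37Rv's fitted log2 fold change at zero predicted strength from the isolate's. Select those whose 95% posterior interval excludes zero. Some may be fitting artefacts, so treat them as candidates. Merge them with your area hits and order guides for the whole set.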